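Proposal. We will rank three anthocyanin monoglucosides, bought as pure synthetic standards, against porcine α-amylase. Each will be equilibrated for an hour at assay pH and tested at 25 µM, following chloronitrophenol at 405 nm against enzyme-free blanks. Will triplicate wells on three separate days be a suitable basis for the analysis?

Review. Replication helps only if the readout is fair, and here a product's colour is measured amid the test compounds. Anything that altered that colour would escape a product-free blank. Black carrot preparations, even HPLC isolates, can exaggerate apparent release enough to conceal inhibition, perhaps through co-purified compounds. Reports are mixed, so anyone using those should check null results by calorimetry before ranking.

Your standards, however, have never been in a plant and bring no plant compounds with them. Commercial monoglucosides also rank alike by absorbance and calorimetry, and your dose is below the roughly 50 µM optical limit. Go ahead as proposed. Subtract the blanks, express each rate relative to that day's control, average the triplicates, and compare the compounds using days as your independent replicates.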